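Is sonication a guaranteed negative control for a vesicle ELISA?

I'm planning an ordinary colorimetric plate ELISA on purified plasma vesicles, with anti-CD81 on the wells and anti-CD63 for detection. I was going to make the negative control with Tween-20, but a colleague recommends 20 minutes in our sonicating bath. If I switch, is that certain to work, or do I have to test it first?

Color develops whenever something captured through CD81 also presents CD63, whether or not it's a complete vesicle. Breaking vesicles therefore needn't remove the signal. Tween-20 can even strengthen it, tempting you to call a real result nonspecific.

So your colleague's suggestion is sensible, but no, it isn't certain. Twenty minutes can get close to background, but both that drop and the Tween increase come from limited digital bead measurements on one plasma standard. Your plate, vesicles and bath could behave differently, and a drop might only mean damaged epitopes.

Set aside a few strips for equal amounts of one prep: untreated, sonicated for 5 or 20 minutes in a cooled bath, and mixed with 1%, 5% or 15% Tween-20. Run replicates, and make each condition's blanks and standards in the same detergent as its samples. Wherever absorbance approaches the blank, test for each protein on its own.

If sonication destroys either protein or leaves signal behind, try other settings or a stronger detergent. Switch only once the sandwich signal is gone and both proteins remain detectable.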